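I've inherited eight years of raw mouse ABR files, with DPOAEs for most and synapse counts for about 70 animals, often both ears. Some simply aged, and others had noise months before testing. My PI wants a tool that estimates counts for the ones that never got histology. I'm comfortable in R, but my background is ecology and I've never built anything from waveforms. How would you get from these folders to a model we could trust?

I'd use penalized regression on a few waveform features, since 70 animals won't support much more.

First build one table linking animal, ear, frequency, age, exposure, rig settings and counts. Plot the traces, check for drift across years, then extract wave I amplitude (first peak to following trough) separately at 60, 70 and 80 dB SPL, thresholds and DPOAE levels. Start with 60 dB if measurable, since it can predict the broad loss expected in your mice better than 80 dB or growth slopes, perhaps because loud tones recruit distant cochlear regions. Match counts by cochlear frequency.

Fit ridge regression in glmnet with nested cross-validation, keeping each animal's data in one fold, because splitting ears inflates accuracy. The best level isn't settled, so choose it within training folds. The model should beat both DPOAEs alone and a baseline of age, exposure and frequency, and work within both aged and exposed groups. Hold out whole cohorts too.

Report errors in synapses per hair cell, give prediction intervals and flag animals unlike the training set. If intervals are too wide, estimate group means instead.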